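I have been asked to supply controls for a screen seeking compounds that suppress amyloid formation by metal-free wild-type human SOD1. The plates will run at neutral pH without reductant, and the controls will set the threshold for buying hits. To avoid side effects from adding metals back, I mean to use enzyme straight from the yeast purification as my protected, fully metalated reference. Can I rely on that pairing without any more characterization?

Yes, I can rely on the contrast. Under these conditions, metal-free wild-type SOD1 forms amyloid and as-isolated protein does not. Metals protect it. I also avoid stripping followed by reloading, which costs SOD1 most of its free cysteine labeling.

What I cannot assume is "fully metalated." Some as-isolated material has only around a quarter of its copper, so this pair will not tell me how a filled enzyme behaves. Nor has this route been shown to give more accurate answers than reloading.

I still need copper, zinc and thiol measurements on both stocks. For thiols I will mix 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 50 mM MOPS, 0.1 M NaCl and 1% SDS at pH 7, leave it for 3 hours at 37 °C, and look for shifted chains by SDS-PAGE. Activity would not give me that information.

I will set the hit threshold with this pair and call the protected control "as-isolated SOD1," with its measured occupancy attached.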